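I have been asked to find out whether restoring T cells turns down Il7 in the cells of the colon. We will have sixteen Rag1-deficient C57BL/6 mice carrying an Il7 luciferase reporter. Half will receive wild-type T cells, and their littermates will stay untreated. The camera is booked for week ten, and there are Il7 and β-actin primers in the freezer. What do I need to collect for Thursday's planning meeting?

My first thought was to read dimmer colons as cells making less Il7. But transfer thins the colon wall, and light falls while Il7/β-actin rises modestly. Light is a total and qPCR is a ratio, so either could give me the wrong direction per cell. Results differ between labs, and the split isn't established within the same animals, so I need to check ours.

Above all, both readouts must come from each mouse at week ten. I'll image the excised colon, then cut matching segments for histology and for qPCR against β-actin and two other validated references. If only the β-actin ratio rises, that reference goes. I'll also measure wall thickness in six to eight areas and the Ki67-positive fraction in five to six crypts.

Loss of producing epithelium probably explains the dimming. Whether the mRNA rise reflects individual cells, the cell mixture or β-actin is unsettled. On Thursday I'll propose reporting light, relative mRNA and epithelial measurements separately, and reserving any per-cell claim for work on sorted producers.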